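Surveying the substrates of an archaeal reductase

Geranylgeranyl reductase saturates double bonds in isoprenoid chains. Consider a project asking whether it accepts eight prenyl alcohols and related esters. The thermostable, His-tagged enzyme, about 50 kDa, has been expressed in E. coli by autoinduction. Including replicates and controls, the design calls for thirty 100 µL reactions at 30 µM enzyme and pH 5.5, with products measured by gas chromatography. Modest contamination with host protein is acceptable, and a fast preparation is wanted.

Purify this enzyme on metal-affinity resin without heat enrichment, even though purity is unimportant. Material enriched by heating at neutral pH can largely precipitate at pH 5.5, making accepted substrates appear inactive, whereas affinity-purified enzyme tolerates the shift. The evidence is qualitative and limited to this reductase.

The design requires 30 × 3 × 50 / 1000 = 4.5 mg, so allow at least 30 mL of well-optimized culture. Lyse for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF. Clarify, bind to cobalt resin and wash with neutral buffer. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4.

Acidify only at assembly, combining enzyme with 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite, verify the pH and incubate at 37 °C for 80 minutes.

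Run one known substrate first, confirming turnover. Centrifuge that reaction and compare supernatant and pellet by SDS-PAGE before committing the batch.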